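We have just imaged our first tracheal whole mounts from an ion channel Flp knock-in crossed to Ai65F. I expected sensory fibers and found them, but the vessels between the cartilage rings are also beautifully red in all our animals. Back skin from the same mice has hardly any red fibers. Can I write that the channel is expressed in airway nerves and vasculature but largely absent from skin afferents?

Ai65F carries its own promoter and can produce real tdTomato in tracheal, bladder and gut vessels without any driver. Your vascular signal is therefore probably background, however consistent it looks. The pattern is thinly documented, so prepare trachea and skin from reporter-only littermates and image them identically. Consider channel expression, whether current or developmental, only for labeling that depends on Flp.

Hold the skin claim too. A cross that captures airway afferents may miss most expressing neurons elsewhere, so first test unlabeled dorsal root ganglion neurons for transcript or agonist responses.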